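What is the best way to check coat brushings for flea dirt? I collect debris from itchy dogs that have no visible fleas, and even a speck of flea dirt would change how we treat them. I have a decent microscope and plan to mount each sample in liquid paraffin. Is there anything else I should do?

Best answer: Halve the debris before adding oil. Scatter one half on white blotting paper, add three drops of water and let it dry for ten minutes. Tap off the debris and look for reddish halos. Examine the other half in paraffin, and accept either positive. Microscopy alone may miss nearly half the dogs that the pair would flag, mostly those with traces, probably because tiny fragments hide among debris while dissolved blood spreads visibly. The evidence is limited, so log both results to compare them. Exclude bloody crusts, which also stain.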